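Dear student,

Staining for F4/80 and CD68 is supposed to tell an immunologist how many macrophages a tissue holds. In inflamed mouse skin, both can also appear on cells carrying the neutrophil marker Ly6G, which probably aren't monocyte descendants. These can arrive late, so the overcount grows as inflammation proceeds.

Calcein staining is supposed to track mineral in zebrafish bone. On the lower jaw it also enters the dead caps of skin spikes, which drop off and regrow, making the bone appear to lose and regain mineral.

In each case an unexpected population takes the label and keeps its own timetable. I thought of both on reading your proposal.

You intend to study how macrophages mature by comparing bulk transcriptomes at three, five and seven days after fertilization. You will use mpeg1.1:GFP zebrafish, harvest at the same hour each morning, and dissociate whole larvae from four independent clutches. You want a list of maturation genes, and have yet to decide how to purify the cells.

If one label defines your sample at every age, anything else that carries it will contribute its own history. GFP would be your F4/80 or calcein, and any other green lineage that expands with age would resemble the late arrivals in skin. Its genes would climb, and you would call them maturation genes.

By five days, the green cells already include metaphocytes, dendritic-like cells, NK-like cells and neutrophils, each expressing *mpeg1.1* in its own right. No autofluorescence gate can reject them, and their shares at each age must be measured. Add a red *mfap4* reporter and sort double positives, ideally excluding neutrophils by a third colour. Since two markers can agree and still mislead, as in skin, pilot this at all three ages. By qPCR, *cldnh*, *flt3*, *gata3* and *lyz* should fall relative to total green cells. Check the GFP-only fraction for lost macrophages, then fix your gates.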